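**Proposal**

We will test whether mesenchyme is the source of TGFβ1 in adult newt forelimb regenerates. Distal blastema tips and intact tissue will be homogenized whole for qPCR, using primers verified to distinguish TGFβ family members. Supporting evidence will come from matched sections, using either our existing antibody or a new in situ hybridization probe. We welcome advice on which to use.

**Review**

Amplification of related genes is the customary objection, and your verified primers answer it.

I am more concerned about attributing a pooled signal to the most conspicuous population. Overlooked companions can supply much of such a signal. When virus-like particles are chemically dyed, for instance, a minority of accompanying vesicles can take nearly all the label.

Your mesenchyme comes with blood, and could be credited with transcripts it never made. Nucleated newt erythrocytes can express TGFβ1, BMP2 and matrix metalloproteases, and can cluster in precisely the distal vessels you will sample. Evidence across laboratories is inconsistent, so establish whether this happens in your material.

Choose the probe. Protein can move, and in erythrocytes entering the blastema TGFβ1 staining can fade from the cytoplasm and concentrate in dots at the cell's rim, possibly reflecting secretion, so the antibody is a less reliable guide to which cells made the transcripts. Identify vessel walls and red cells explicitly, with negative controls for autofluorescence. Add whole blood to the qPCR and, if it is positive, test purified erythrocytes. Report any contribution from them as potentially functional.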